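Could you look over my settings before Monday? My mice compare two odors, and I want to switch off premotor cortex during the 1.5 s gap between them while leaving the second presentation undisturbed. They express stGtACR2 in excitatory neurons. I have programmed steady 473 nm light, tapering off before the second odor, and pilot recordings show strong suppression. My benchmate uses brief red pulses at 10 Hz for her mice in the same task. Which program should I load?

A hasty run with your benchmate's program could wrongly suggest that this cortex is dispensable, because red light would barely activate your opsin. Slow trains are useful when ChrimsonR drives GABAergic neurons, where faster stimulation can leave inhibition running into the next epoch. Your stGtACR2 inhibits the excitatory cells directly, so that reason for spacing pulses is absent. Load your steady blue program at the lowest effective power and keep the taper. Confirm recovery before the second odor in your pilot recordings, and include the usual opsin-free controls.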